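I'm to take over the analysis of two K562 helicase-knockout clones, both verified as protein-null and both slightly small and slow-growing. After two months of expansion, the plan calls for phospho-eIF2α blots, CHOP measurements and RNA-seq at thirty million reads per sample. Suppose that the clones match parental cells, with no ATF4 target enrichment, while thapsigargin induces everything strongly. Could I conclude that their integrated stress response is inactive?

The first objection would usually be leftover helicase, but both clones are protein-null.

I'm more bothered that I'd be examining survivors of a long-running problem. Given time, a system probably adjusts, and its usual distress signals can quieten while the problem stays. Poorly coordinated mice can likewise score normally on a rotating rod after previous sessions, possibly by learning to compensate.

My cells will have had two months of training. Feedback could dampen phosphorylation and transcription together, so three negative assays wouldn't be three independent witnesses. I might discard a real explanation for the small cells.

So no: low-level chronic activation can leave all three looking unchanged, and thapsigargin tells me nothing about detecting a slight response. I could write only that these markers were unchanged and mild activation remains possible.

To go further, I'll measure ATF4 translation, though support for this comes from just one cell line. I need a red reporter behind ATF4's two upstream open reading frames, plus GFP from another copy of the same promoter. I'll record 5,000 cells per sample by flow on four days, checking that falling GFP alone doesn't explain a higher ratio. I'll claim activation if red/GFP reproducibly exceeds parental values in both clones, and drops back with both ISRIB (500 nM, 24 hours) and restored helicase.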